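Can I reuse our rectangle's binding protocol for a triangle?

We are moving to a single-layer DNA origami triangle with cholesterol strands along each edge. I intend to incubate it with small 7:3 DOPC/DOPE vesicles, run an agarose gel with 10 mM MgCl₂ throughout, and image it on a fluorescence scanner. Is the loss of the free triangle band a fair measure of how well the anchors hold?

Best answer: Not by itself. With that much Mg²⁺, largely single-layer origami can adsorb to those vesicles without any cholesterol, probably because the ion bridges DNA to lipid headgroups. Your scanner would record that as binding too. Some labs see this and others don't, and the evidence consists of gel pictures judged by eye, so test your triangle directly.

1. Fold an anchor-free triangle alongside the cholesterol version. Your normal Mg²⁺ buffer is still right for folding.

2. Exchange a portion of each into 50 mM HEPES, 500 mM NaCl, pH 7.6, using a 100 kDa centrifugal filter. Prepare a portion of vesicles in that buffer too.

3. For these samples, use a 1.5% agarose gel in magnesium-free 0.5× TAE, run at 65 V for 1.5 hours in an ice-water bath. Mg²⁺ must be absent from the sample, vesicles, gel and running buffer.

4. Run the anchor-free triangle with and without your highest lipid concentration, both under your usual conditions and under the Mg²⁺-free ones. This is the comparison that matters most. Don't add extra NaCl to the usual buffer, since that might hide the adsorption. Nobody has established that adding salt while keeping Mg²⁺ is a sufficient fix, either.

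5. Check the fold after the exchange. Origami can survive in this buffer, but look for intact triangles by atomic force microscopy. Mounting on mica can reintroduce divalent ions, so also look for one sharp band in a lipid-free lane.

Then let the anchor-free lanes decide. If they show no shift in your usual buffer, keep your protocol. If they shift under both conditions, look for another cause. If they shift only in your usual buffer and the exchanged triangles are intact, measure anchoring without Mg²⁺, where you should expect the cholesterol version to move progressively up the gel as lipid rises to about 0.5 mM while the control stays put.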